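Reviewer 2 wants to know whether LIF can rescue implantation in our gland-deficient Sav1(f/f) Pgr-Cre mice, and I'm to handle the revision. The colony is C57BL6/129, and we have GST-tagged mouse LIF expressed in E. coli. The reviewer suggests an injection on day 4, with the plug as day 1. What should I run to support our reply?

Day 4 alone would give me a misleading negative. These uteri approach receptivity about a day late, and LIF restores attachment when given on day 5. I'll inject 50 µg intraperitoneally at 09:00 that day, then count sites on day 6 after 100 µL of intravenous 1% Chicago Blue in saline. Some mutants implant unaided, so others will get vehicle. Decidualization stays impaired, so I'll score it separately in day 7 mutants against day 6 controls. Our reply will explain the later injection and report attachment and decidualization as separate outcomes.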